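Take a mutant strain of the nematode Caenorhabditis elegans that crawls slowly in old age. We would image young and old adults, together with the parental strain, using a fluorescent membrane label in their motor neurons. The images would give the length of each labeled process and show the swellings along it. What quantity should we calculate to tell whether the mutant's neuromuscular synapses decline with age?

Add a presynaptic marker and calculate the percentage of swellings carrying it. Membrane labeling yields length and N swellings, of which only P are marker-positive. P can fall without length changing, so measure 100 × P/N per animal, counting N blind from membrane alone.

On the flight muscles of several flight-impaired Drosophila mutants, this percentage falls in aging females while length holds or grows. Worms may differ, but the same pattern would defeat tracing. Pilot both measures, plus crawling. If only the percentage declines beyond the parental strain's, make it your primary readout.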